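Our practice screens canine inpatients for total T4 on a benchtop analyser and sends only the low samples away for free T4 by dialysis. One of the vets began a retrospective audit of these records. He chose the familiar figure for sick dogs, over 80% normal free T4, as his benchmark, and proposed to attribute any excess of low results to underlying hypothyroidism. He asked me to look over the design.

That benchmark is inflated by dogs with normal total T4, whose samples we never send. Among sick euthyroid dogs with low total T4, anything from roughly two fifths to almost all may have normal free T4. Evidence is mixed, the cause is unsettled, and measurement conditions can matter greatly. He should check the external laboratory's own figure for this subgroup and use that, or else quote the whole range. An excess of low results cannot establish hypothyroidism. Classify dogs using repeat tests after recovery, two to four weeks after discharge.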